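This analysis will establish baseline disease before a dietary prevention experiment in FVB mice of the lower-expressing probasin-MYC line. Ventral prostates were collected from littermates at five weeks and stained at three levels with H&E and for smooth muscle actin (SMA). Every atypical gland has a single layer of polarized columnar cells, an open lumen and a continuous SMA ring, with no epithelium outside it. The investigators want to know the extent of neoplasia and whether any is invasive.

Lesions will be scored from the existing H&E and SMA slides. SMA becomes misleading when cribriform lesions develop, because these can lose almost all their muscle while retaining basal cells and remaining in situ. Calling carcinoma at that stage requires infiltration together with complete absence of keratin 5 or p63. Those lesions also give rise to microinvasive buds, whose relatively mild nuclei are easily overlooked.

Here, all atypical epithelium is single-layered and enclosed by unbroken muscle. There is no unsheathed gland or stromal nest for a basal stain to resolve, so none will be ordered.

The reader will classify the atypical glands as prostatic intraepithelial neoplasia (PIN). For each mouse, extent will be calculated as the number of gland profiles with PIN divided by all profiles examined, pooled over the three levels. The report will give the median and range across mice and state that no invasion was seen in the sampled sections. This reading fits the line's usual course, in which PIN is present by four weeks and microinvasion appears at about a year.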